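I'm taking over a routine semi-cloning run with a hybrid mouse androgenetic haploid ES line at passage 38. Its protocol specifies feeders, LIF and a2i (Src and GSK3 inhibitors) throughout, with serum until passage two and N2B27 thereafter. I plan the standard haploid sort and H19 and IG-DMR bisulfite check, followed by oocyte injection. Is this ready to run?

The passage number makes me pause, because a culture can look healthy long after an inherited mark has begun to fade. Lines that stay in serum plus a2i lose methylation at these regions and yield fewer pups, probably as an effect of the serum.

But that decline goes with continued serum culture, and this line had serum only for the opening stage, when outgrowths need it. Serum-free a2i on feeders supports imprints and births well beyond passage 38.

I have no reason to rederive or hunt for a younger vial. I'll keep the cells in N2B27 with a2i and LIF, do the usual sort and check, and inject as planned.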